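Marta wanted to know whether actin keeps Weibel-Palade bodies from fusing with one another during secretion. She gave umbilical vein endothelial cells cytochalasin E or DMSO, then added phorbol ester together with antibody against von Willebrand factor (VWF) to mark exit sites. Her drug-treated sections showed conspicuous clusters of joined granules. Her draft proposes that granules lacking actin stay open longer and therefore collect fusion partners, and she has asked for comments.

The usual approach is to put antibody in both arms and assume that it cancels, but this fails when antibody and drug both hinder cargo release. Either alone leaves cumulative fusion near its usual level of roughly a tenth of events, whereas together they can push it towards half. Even a normal-looking antibody-only control cannot support Marta's conclusion.

Her explanation also falls short. With cytochalasin alone, fused granules can persist for minutes while neighbouring sites remain separate. More probably, trapped VWF stalls clathrin-mediated retrieval and leaves fusion machinery on the granule membrane. She should proceed as follows.

1. Run drug and DMSO, each with and without antibody during stimulation. This matters most.
2. Fix the cells, leave them unpermeabilised, and label external VWF with antibody and 10 nm gold.
3. Use serial sections to find the fraction of fused granules clearly touching another granule. The antibody-free drug-minus-DMSO difference estimates the drug's effect. Subtract it from the corresponding difference with antibody to obtain the interaction.
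4. Count clathrin-coated buds attached to each fused granule in at least one section, excluding uncoated tubules. Extra buds may reflect slow scission.
5. Test retrieval with 25 µM Dynasore given 15 minutes beforehand and, separately, AP-2 depletion, confirming blocked transferrin uptake. Both should increase cumulative fusion. Compare fractions, since depletion raises granule number.
6. Film fluorescent VWF without antibody to check the order of fusion. Estimates will be lower because emptied granules become invisible.

If the increase needs antibody, she should attribute it to obstructed release. If it survives without antibody, this artefact is excluded, although the drug might itself impair release or retrieval. The expected sizes rest on limited evidence from one cell type and stimulus, contact only approximates fusion, and accumulation of fusion machinery has not been shown directly.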